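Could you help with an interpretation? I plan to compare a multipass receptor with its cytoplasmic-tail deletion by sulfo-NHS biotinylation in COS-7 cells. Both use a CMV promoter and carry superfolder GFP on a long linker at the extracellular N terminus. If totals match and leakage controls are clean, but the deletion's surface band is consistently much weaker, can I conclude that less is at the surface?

You are inferring quantity from chemical attachment, which misleads when a protein offers nothing accessible to attach to. That is probably why mouse TMC1 labels faintly despite reaching the plasma membrane: its few outer lysines appear to be against the membrane or salt-bridged.

Your constructs have no such shortage. Each displays the same GFP outside the cell, with numerous solvent-exposed lysines, and shortening a cytoplasmic tail leaves those available. Either receptor can therefore be labelled once it arrives.

So yes, that result would mean less of the deletion at the surface. Go ahead with ordinary biotinylation and compare surface-to-total ratios.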